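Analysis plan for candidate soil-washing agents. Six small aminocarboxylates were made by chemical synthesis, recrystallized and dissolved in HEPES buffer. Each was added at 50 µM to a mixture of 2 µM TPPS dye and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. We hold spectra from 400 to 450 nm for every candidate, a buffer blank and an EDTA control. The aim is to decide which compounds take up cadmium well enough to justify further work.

We will interpret the spectra as recorded in plain buffer. That would be unsafe for samples containing protein, because proteins can bind released TPPS and move its 414 nm band toward that of the cadmium complex at 432 nm. Such samples need 0.1% SDS to keep a true binder from looking inactive. Our candidates are recrystallized synthetic molecules, so no protein is present and there is no reason to repeat the scans with detergent.

The analysis has three steps.

1. Accept the series if the blank peaks at 432 nm and the EDTA control peaks at 414 nm.
2. Subtract the blank from each candidate's spectrum.
3. Score a candidate as positive if absorbance rises at 414 nm and falls at 432 nm.

An unchanged spectrum will be reported as no detectable cadmium removal under these conditions, since weak or slow chelators may fail to compete with the dye. We will not derive binding constants from this qualitative screen. Hits and any important negatives will go on to isothermal titration calorimetry.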